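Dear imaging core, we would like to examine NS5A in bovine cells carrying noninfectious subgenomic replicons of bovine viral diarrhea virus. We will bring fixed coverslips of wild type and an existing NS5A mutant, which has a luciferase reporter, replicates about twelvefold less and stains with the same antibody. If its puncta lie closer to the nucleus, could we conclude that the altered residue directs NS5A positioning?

Thanks for the details. Your comparison changes how vigorously the system runs along with the identity of one residue. A system at low output can look different regardless of what is holding it back. If sparse replication sites happen to lie near the nucleus in your cells, you would give that residue a targeting function it doesn't have.

Our guidance comes from the related hepatitis C virus, where laboratories' results are themselves mixed, so for your replicon this is a suspicion to test. In hepatitis C, simply switching to plasmids can mislead. Some NS5A mutants cluster from a plasmid but not a replicon, and reports conflict over whether one that clusters during replication also does so without it. Any plasmid result you obtain should be checked in replicating cells.

Please bring two more mutants, affecting a functionally separate region and also down about twelvefold, plus a polymerase-dead sample for background. Confirm at your imaging time that viral protein and input-normalized luciferase match those of your test mutant. We'll select positive cells at random and measure position and punctum number separately across independent experiments. If the added mutants shift too, specificity is unproven. If they resemble wild type, you can report a redistribution that low replication alone does not explain.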